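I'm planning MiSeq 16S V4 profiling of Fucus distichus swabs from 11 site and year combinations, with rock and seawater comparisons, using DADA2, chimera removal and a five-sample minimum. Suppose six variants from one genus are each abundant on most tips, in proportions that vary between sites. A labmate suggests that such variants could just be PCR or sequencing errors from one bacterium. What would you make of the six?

If six variants were reported and later proved to come from one bacterium, the fault would have to lie in something that survives denoising, chimera removal and the prevalence filter. A recurrent PCR or sequencing error is one candidate. It would follow its parent into many samples, pass the five-sample minimum, and look just as host-associated against rock and seawater.

Such an error would, however, have to be extraordinarily frequent. Any particular miscall usually amounts to roughly a percent or less of its parent's reads, and DADA2 tests whether a sequence is too abundant to be explained that way. Five errors, each abundant on most tips, are implausible. Errors should also track their parent at fairly steady ratios, whereas these proportions vary between sites. Differences between sequencing runs could move rare artefacts around, but would hardly produce several abundant ones. Residual chimeras would themselves need distinct parent sequences.

A second route is less visible to those controls. One genome can carry several different 16S copies, which are real sequences that DADA2 correctly retains. Yet these copies occur in fixed ratios, such as one to one or two to one, wherever that strain lives. A single bacterium therefore cannot explain the shifting proportions, although two of the six could still share a genome. Plotting the variants' counts against each other across samples would reveal any such locked pair.

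The six are best read as real sequence variants representing several related bacterial populations that are common on Fucus tips and differ in relative abundance between sites. The labmate's explanation fits neither their abundance nor their changing proportions. They should be kept separate and reported as six core amplicon sequence variants from one genus, without equating them with six species, and the rock and seawater samples will show whether they are enriched on the host.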